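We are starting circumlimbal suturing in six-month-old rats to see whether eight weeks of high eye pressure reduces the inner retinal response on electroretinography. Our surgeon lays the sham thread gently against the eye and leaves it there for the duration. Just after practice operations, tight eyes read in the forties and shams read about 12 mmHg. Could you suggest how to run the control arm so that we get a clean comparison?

Postoperative readings come from the compression applied that day, but retained thread appears to tighten. A flat loop that admits forceps often produces persistent hypertension by weeks three to five, even in adults, which would blur your comparison.

Have your surgeon leave shams very loose, with daylight between thread and conjunctiva after the last throw. Nobody has established how much is enough, so check both arms weekly, awake and at one set hour. Specify beforehand that shams must read below 20 mmHg on at least 80% of occasions, and report those that fail.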